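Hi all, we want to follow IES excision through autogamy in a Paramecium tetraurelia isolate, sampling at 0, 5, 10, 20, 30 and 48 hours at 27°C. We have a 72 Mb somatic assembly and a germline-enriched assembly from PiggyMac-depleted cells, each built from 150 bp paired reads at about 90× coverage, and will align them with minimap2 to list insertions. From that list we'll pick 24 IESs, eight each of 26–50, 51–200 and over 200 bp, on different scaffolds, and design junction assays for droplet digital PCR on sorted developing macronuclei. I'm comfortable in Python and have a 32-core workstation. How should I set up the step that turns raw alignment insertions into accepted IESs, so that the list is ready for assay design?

We should start with whether these assemblies can supply the candidates. DNA from PiggyMac-depleted cells usually includes old macronuclear fragments, so the assembler may drop some IESs in favour of the excised form, and short reads will lose long repetitive ones. That would hurt a complete catalogue, but we need only 24 out of tens of thousands, and 90× coverage should leave plenty in each size class.

Can we take minimap2's coordinates as they come? It is a general aligner, for which equally scoring gap positions are interchangeable. Our IESs are bounded by two TA dinucleotides, one of which stays after excision, so their placement is always ambiguous, and any further repeated bases can shift the reported gap off the TA. Simply requiring each reported insertion to begin with TA would therefore discard real IESs. We need to test every equivalent placement.

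Paralogues from the whole-genome duplications could also mislead us, but true matches within one isolate should be nearly identical, so unique flanking alignments deal with that.

So we align germline contigs to the somatic reference with the asm5 preset and cs output, then extract insertions of at least 26 bp with, say, 150 bp of unique, nearly identical sequence on each side. In Python, we slide each insertion through all its equivalent positions and accept it if one begins with TA and is immediately followed by TA. Deleting it must reproduce the somatic sequence exactly, leaving one TA. We use the loose TAYAGYNR end consensus only for ranking, and set aside loci whose boundaries remain ambiguous. For each accepted IES, we export its coordinates, length, both retained junctions and the excised junction.

I'm confident this will give us a sound list. Before ordering probes, we map the raw reads to the chosen 24 and replace any locus lacking clean support across all three junctions.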